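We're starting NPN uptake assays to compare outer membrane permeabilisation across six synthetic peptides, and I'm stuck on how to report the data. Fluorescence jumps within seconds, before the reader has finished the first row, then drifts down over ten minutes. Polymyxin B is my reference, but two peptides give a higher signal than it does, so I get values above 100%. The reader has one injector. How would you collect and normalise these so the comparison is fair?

Use the injector and read one well at a time, so every sample has the same delay. Values above 100% are fine, because polymyxin B is a reference and doesn't define the maximum.

1. Wash mid-log cells and resuspend at OD600 0.5 in 5 mM HEPES with 5 mM glucose, pH 7.2. Use 10 µM NPN, black plates, and 350 nm excitation with 420 nm emission.
2. Preload the peptide dilutions and inject cells premixed with NPN, so one injector serves all six peptides without carryover. Read every second for 60 seconds, with a fixed gain that doesn't saturate.
3. Average the same early plateau window for every well, perhaps 20 to 30 seconds. Subtract matching cell-free peptide plus NPN blanks, since peptide aggregates can light up NPN, especially worth checking for your two high ones.
4. Calculate 100 × (sample − untreated)/(polymyxin − untreated), using a saturating polymyxin dose, typically around 10 µg/mL, on each plate.
5. Report EC50 in molar units and maximum response relative to polymyxin B from three independent cultures, without capping at 100%.

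The downward drift may be efflux or bleaching. If reading a well only at the start and end removes it, it's bleaching. Otherwise, try 5 µM CCCP in all wells. Spread untreated controls across the plate to catch changes in the waiting cells.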